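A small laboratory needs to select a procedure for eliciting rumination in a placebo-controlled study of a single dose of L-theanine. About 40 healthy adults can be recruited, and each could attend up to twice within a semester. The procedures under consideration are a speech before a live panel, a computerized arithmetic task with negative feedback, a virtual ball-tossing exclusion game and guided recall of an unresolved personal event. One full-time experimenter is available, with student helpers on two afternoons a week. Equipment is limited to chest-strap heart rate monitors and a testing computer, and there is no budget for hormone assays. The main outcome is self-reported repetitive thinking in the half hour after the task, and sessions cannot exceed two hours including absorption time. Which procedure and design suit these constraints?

I'd use the speech in a double-blind, parallel-group design, since social evaluation reliably elicits rumination the first time but may elicit almost none on repetition, even weeks later. Book two panelists on helper afternoons, and use the other visit for screening and trait rumination, stratifying randomization by trait score and sex.

Give 200 mg L-theanine or matching placebo, coded by someone else. Allow 15 minutes for baseline, 45 for absorption, 10 for preparation and speech, and 30 for undistracted rest. Rate rumination at baseline and just before preparation, since scores can fall while waiting and hide a rise. Record heart rate throughout, rate rumination again at 10, 20 and 30 minutes, and only then debrief. Analyze mean rumination adjusted for baseline.

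Twenty per group detects only large effects (d about 0.9), so treat this as a pilot. If power matters most or helpers are unreliable, use guided recall in a counterbalanced crossover, with two equally distressing events a week apart, after piloting that both raise rumination.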